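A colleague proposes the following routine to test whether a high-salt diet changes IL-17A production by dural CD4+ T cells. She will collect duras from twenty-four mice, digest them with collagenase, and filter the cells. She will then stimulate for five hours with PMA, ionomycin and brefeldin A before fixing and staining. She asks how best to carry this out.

A result rushed through this plan could rest on needlessly few live cells. Immune viability in mouse dura is substantially better when stimulation of whole tissue precedes digestion than when suspensions are stimulated. The order probably accounts for this, but that is unproven, so first compare both on a few matched duras, on one day, with identical reagents, counting beads and unstimulated controls.

For the whole-tissue arm, start with 4 hours at 37°C and 5% CO₂ in RPMI containing 10% fetal calf serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and GolgiPlug at 1:1,000. Digest for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Add back any cells left in the stimulation medium.

Give most weight to absolute live CD4+ counts, as filtering away dead cells can flatter a percentage. Stimulate the diet cohort's duras whole if counts improve and IL-17A signal holds. Otherwise, keep the original routine.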